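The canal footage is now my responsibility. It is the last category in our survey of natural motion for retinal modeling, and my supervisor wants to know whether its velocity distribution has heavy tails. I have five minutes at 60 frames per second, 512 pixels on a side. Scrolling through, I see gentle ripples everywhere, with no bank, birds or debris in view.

Nothing here has a lasting identity, so default KLT point tracking could swap one crest for another and give me heavy tails made of mistakes. Tightening the window would leave even less to recognize. I'll widen it to 129 × 129 to take in many crests, with a single pyramid level to prevent far-off matches. The forward-backward cutoff goes to 8 pixels, or I could lose most trajectories. Since the evidence for these values is only qualitative, I'll watch some overlaid tracks for jumps before believing any tail.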